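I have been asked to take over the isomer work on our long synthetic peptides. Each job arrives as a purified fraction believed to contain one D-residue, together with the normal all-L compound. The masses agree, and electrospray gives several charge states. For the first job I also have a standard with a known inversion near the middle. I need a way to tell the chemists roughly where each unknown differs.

My first decision is precursor charge. I would instinctively go low to limit proton mobility, but 3+ can miss what 4+ shows, and a complete ladder will not warn me. No charge is established as universal, so the standard must decide.

At each charge, I will record repeated higher-energy collisional dissociation spectra, divide y²⁺ intensities by the total matched fragment signal, and subtract the all-L values. I want a significant increase for cleavage one or two bonds C-terminal to the known inversion. That charge then serves for this peptide's unknowns, with only central sites expected to show.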